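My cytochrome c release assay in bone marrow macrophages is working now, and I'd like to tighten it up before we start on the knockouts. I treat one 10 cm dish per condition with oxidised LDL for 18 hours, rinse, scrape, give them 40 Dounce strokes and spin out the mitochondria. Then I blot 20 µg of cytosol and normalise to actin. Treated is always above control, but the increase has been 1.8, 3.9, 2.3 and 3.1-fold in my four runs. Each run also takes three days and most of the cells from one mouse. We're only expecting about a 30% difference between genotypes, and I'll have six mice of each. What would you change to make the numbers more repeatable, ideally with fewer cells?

I'd replace the Dounce with digitonin permeabilisation in the well. Scraping and 40 strokes break a variable share of both cells and mitochondria, which is probably your main source of scatter.

Seed about 400,000 macrophages per well in 12-well plates, with triplicates per condition. Save the medium, rinse gently, then add 100 to 150 µL of cold PBS or sucrose buffer containing digitonin and protease inhibitors for five to ten minutes on ice. Titrate 25 to 200 µg/mL first for each genotype, choosing the lowest dose that frees most of the LDH while leaving cytochrome c in control mitochondria. Check LDH release in treated cells too, since cholesterol loading can change digitonin sensitivity. Clear the extract at 12,000 g for ten minutes, then lyse what remains in the well, plus that pellet, in an equal volume. Recover any floating cells as well, at 800 g for ten minutes.

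Run equal volumes of both fractions and report cytosolic cytochrome c as a percentage of the total. Fold change divides by a faint control band, so small background differences swing it widely. Use fluorescent detection within the linear range, or an ELISA for greater throughput, and check purity with GAPDH and COX IV.

Over 18 hours, macrophages might also export released cytochrome c in microvesicles, as microglia appear to, which could shrink or reverse a genotype difference. Check both genotypes early by spinning the cleared medium at 10,000 g for 30 minutes and blotting the pellet. If it holds appreciable cytochrome c, compare percentage loss from the mitochondrial fraction instead, normalised to COX IV and relative to each mouse's untreated control.

Your current coefficient of variation is about 33%, giving six mice per genotype only around a 30% chance of detecting a 30% difference. You need nearer 15%, including variation between mice, so pilot the method on three or four wild types. Process genotypes in pairs with one oxidised LDL lot, average the wells for each mouse, and include run as a block in the analysis. Freezing marrow in aliquots lets you repeat without more animals.

If it's still too noisy, switch to flow cytometry. Permeabilise with digitonin, wash, fix and stain for retained cytochrome c, then count the negative cells. That needs about 100,000 to 200,000 cells per sample and takes a day, provided your macrophages lift without damage.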